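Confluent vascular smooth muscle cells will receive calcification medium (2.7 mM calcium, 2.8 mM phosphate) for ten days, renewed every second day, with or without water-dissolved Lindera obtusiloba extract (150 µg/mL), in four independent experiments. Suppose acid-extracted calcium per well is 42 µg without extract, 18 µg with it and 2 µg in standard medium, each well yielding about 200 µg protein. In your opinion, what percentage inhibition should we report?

First we separate induced deposition from background. Calcification medium adds 42 − 2 = 40 µg of calcium per well, and with extract it adds 18 − 2 = 16 µg.

Could we simply have fewer cells? To explain that drop by cell loss, we'd need to lose roughly 60% of the layer, yet every condition yields about 200 µg of protein. Protein isn't a direct viability measure, but extensive death over ten days of medium changes should show as detachment. Dying smooth muscle cells also tend to seed mineral, so toxicity is a poor explanation here.

Next, these assays were built for ordinary cell layers and mineral. They assume that acid dissolves the deposit and that nothing else binds the calcium or reacts with the protein reagent. Plant polyphenols can do both of the latter, so does our sample still qualify? We measure a rinsed layer, with nearly all the soluble extract discarded. Any residue would have to mask 24 µg of calcium, or mimic roughly 120 µg of missing protein, and neither is likely. Binding in the medium should also be modest, since 150 µg/mL is roughly 0.5 mM even if it were all small phenolics, which bind calcium weakly, against 2.7 mM calcium.

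We should therefore report 60% inhibition of induced calcium deposition, calculated as (42 − 18)/(42 − 2). Normalising to protein gives 210, 90 and 10 µg calcium per mg, and the same 60%. The 57% obtained without subtracting background describes the reduction in total calcium.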